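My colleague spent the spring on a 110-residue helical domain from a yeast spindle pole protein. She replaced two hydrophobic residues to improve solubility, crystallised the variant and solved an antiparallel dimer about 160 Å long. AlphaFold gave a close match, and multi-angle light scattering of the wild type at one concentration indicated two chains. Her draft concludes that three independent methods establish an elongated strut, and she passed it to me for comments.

Counting agreeing methods is the customary argument, but none of these three measures shape in solution. Crystallisation and prediction can both select one of several nearly equivalent helix packings, and the mass is equally compatible with two hairpins forming a bundle half as long.

I would first ask her to weigh both variant and wild type over a tenfold concentration range, because solubilising substitutions can change assembly. The essential addition is size-exclusion-coupled small-angle X-ray scattering on the wild type, under conditions giving one species. The point where the distance distribution P(r) returns to zero supplies its length. Fitting the intensity to ln[qI(q)] = constant − q²Rc²/2, over the linear region with qRc under about 1.3, supplies its cross-sectional radius.

A strut should measure about 165 Å, with Rc near 8–9 Å. A length around 80 Å with Rc of 10–14 Å would call for an explicit hairpin model. She should compare χ² and residuals for complete versions of each candidate.

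How often such agreement misleads is unknown, and her strut may be right. For now, the draft should say that the prediction resembles the crystal and that the solution architecture is untested.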